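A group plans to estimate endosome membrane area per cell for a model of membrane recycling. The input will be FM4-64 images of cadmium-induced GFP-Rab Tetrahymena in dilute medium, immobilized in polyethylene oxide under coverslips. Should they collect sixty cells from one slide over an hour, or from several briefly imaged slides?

Each image records dye in endosomes and in any apparent multivesicular phagosomes, which these mounted cells can develop. If a fraction p of cells each contributes mistaken area B, mean measured area is A + pB, where A is endosomal area. Qualitative evidence indicates that p grows with slide age, so the model could inherit an inflated input. Selecting cells with few or none reduces pB but may change A, leaving the benefit unproven. Inspect the dye channel, image early and note slide ages. One slide suffices if the structures stay rare. If they accumulate there but not in fresh mounts, choose several slides.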